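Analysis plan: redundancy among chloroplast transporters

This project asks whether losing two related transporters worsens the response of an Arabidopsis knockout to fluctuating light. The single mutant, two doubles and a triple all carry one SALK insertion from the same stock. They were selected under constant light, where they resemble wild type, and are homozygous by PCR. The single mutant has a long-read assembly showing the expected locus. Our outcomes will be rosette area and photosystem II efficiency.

Genotype contrasts will be interpreted only after each line's insertion region has been examined. Separate crosses can fix different flanking rearrangements from a PCR-homozygous stock, and constant light may conceal their effects. The single mutant's assembly cannot certify its relatives.

We will record founders and assemble the locus from long reads of each line's experimental generation. To catch duplications exceeding read length, depth across 400 kb on each side will be scaled to the genome-wide median. Values near 1.5 or 2, rather than 1, will flag heterozygous or homozygous duplications, and split reads will establish their ends and orientation.

Any variant will be typed by breakpoint PCR in individuals from every line and the stock, then tested for cosegregation with both outcomes. Stock plants will also be scored individually under fluctuating light.

The key double will be remade with an independent allele of the shared gene, and the phenotype must recur before we claim redundancy. The frequency of such hidden differences is unknown, and structure will be reported only where examined.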